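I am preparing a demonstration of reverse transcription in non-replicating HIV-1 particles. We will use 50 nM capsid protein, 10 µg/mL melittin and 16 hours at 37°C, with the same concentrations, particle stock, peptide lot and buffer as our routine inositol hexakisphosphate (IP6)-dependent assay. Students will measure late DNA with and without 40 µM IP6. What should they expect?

Leaving out one stabiliser can have deceptively little effect when another remains. For that to happen here, the treated particles would need to retain some alternative protection. They can behave that way below roughly 2.5 µg/mL melittin at your particle input, where late DNA forms without IP6, possibly because some membrane stays around the core.

Your dose is four times that approximate boundary. More decisively, the stock, lot and buffer are ones with which synthesis already depends on IP6, so a shifted threshold is not at issue.

Expect abundant late DNA with IP6 and much less without it. Run the demonstration as planned, with the usual no-dNTP background tube, and have the students divide supplemented by unsupplemented copies. They can read that ratio as the IP6 requirement under these conditions.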